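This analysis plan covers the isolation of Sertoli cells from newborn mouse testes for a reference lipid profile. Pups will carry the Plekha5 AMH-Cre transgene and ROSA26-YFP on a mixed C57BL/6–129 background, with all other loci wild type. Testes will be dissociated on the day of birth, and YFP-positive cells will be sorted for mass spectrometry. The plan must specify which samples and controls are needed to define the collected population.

The only collection is at birth, and Cre serves solely to switch on a permanent label. A Sertoli cell that recombined early in fetal life and one that recombined days later will both fall in the YFP gate.

Timing becomes a problem when a fetal stage is used as a pre-recombination baseline. With this driver, background and reporter, essentially all Sertoli cells are labeled by embryonic day (E) 12.5, earlier than expected. When Nr5a1 is floxed, its protein is still visible then and is gone at E13.5, so protein staining can conceal Cre activity. Results differ between labs, and a study needing such a baseline should check reporter labeling in its own colony. The present study has neither a floxed target gene nor a "before" sample.

We will therefore follow the standard sorting procedure. Cre-negative littermates will set the YFP threshold, and dead cells and doublets will be excluded. An aliquot of the sorted cells will be stained for SOX9 to confirm their identity. Lipid profiling will proceed on the newborn cells, with no embryonic collections added.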